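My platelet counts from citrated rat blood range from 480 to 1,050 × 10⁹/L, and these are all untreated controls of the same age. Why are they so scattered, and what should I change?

My best bet is platelet clumping or small clots during collection. Rat platelets activate very readily, and healthy counts are usually around 700 to 1,200 × 10⁹/L, so distrust the low values first.

- Slow or traumatic draws are the likeliest cause. Tail bleeds and repeated cardiac attempts are particularly troublesome. For terminal samples, draw gently from the vena cava or abdominal aorta under anesthesia, using a 21 to 23 gauge needle and a syringe preloaded with anticoagulant. For survival samples, use the jugular. Invert immediately.
- Citrate lets clumps form as blood stands. Use K2 EDTA for counts if possible, keep it at room temperature, and remix and count within an hour or two.
- Variable filling changes the dilution. If you need citrate, use exactly one part 3.2% citrate to nine parts blood and multiply counts by 1.11.
- Human analyzer settings can miss small rat platelets, so select the rat profile.

To tell these apart, check the lowest samples for clots and examine the feathered edge of a film. Clumps mean you should recollect, while proportionally low hemoglobin suggests dilution or poor mixing. Next time, split a few draws between EDTA and citrate and count both promptly.

If clump-free samples still scatter, check them by hemocytometer with ammonium oxalate diluent. Agreement would point to real differences between animals.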